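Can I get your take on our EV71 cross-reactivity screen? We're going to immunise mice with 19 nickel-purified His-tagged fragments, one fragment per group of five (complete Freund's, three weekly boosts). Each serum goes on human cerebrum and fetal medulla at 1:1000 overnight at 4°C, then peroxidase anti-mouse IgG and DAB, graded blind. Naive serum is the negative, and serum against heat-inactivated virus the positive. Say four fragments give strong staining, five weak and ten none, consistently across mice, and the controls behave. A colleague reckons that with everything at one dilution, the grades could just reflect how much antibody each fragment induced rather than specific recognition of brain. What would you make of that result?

Antibody quantity and specificity are separate questions. Fragments can easily differ tenfold or more in the titres they induce, enough to move a cross-reactive serum between grades or below detection. However, abundant antibody against a viral fragment still needs something to bind in the section. For quantity alone to explain the positives, nonspecific IgG sticking would have to rise from invisible to strong. Total IgG should vary much less than specific titre among identically immunised groups, and at 1:1000 such background is usually low. The clean naive serum and ten negative immunised groups make that explanation unlikely.

Antibodies against the His tag, purification contaminants or the mycobacteria in Freund's adjuvant are another possibility, which naive serum would not reveal. Yet all nineteen groups share the tag, purification method and adjuvant, so these responses should tend to produce staining across the panel. Their strength can vary between preparations, but a consistent division into four strong and ten blank groups fits fragment-dependent recognition better.

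The result is therefore reasonable evidence that the four strong fragments induce antibodies that cross-react with human brain, with the five weak fragments as less certain candidates. The colleague is right only to the extent that the grades cannot rank intrinsic cross-reactivity, and a blank could reflect a poor response. The four should go forward, with fragment ELISA titres to refine the ranking and absorption with the matching fragment, against an unrelated His-tagged protein, to confirm specificity. Staining alone does not show that the antibodies cause neurological injury.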